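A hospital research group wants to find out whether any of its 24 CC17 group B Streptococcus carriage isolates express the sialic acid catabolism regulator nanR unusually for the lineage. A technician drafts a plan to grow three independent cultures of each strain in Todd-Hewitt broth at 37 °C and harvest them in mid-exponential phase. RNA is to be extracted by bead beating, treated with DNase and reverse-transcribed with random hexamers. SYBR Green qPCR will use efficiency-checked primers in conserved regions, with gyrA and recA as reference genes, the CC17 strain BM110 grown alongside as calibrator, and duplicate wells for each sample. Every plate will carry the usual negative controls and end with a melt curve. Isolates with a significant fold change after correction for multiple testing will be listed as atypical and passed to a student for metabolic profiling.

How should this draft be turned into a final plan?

The question concerns what is unusual for CC17, whereas the draft tests what differs from BM110. Those are equivalent only if BM110 expresses nanR at a level typical of the lineage, and nothing stated establishes that. A single reference strain can carry its own regulatory variant or changes acquired during passage. If it happens to be high or low, most ordinary isolates could be listed as atypical while one sharing its peculiarity is missed. Whether BM110 is actually unusual is unknown, but even with a representative calibrator, tight replicates could make ordinary strain variation significant. Correction for multiple testing would solve neither problem.

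The measurement itself looks sound. Conserved, efficiency-checked primers limit artefacts from sequence differences, two reference genes reduce normalisation error, and DNase, negative controls and melt curves address contamination and spurious products. Harvesting in mid-exponential phase limits differences in growth state. Glucose in Todd-Hewitt broth may dampen expression of sugar utilisation genes, so the result will describe expression in rich medium, but that is a fair common condition for an initial screen.

The final plan should keep the bench work as drafted and change the definition of atypical. BM110 can remain the calibrator linking plates, but each isolate's mean normalised log2 expression should be compared with the median of all 24 isolates. An isolate should go forward for metabolic profiling if it lies more than three scaled median absolute deviations and at least twofold from that median, with all three cultures agreeing in direction. This requires no extra cultures and will also show where BM110 sits within its own lineage.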